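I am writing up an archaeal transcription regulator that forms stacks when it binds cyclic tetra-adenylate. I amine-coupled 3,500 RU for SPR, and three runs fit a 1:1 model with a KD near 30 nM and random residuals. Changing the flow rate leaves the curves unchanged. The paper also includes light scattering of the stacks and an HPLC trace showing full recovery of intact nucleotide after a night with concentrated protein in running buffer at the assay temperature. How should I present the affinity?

Report the KD of about 30 nM from your existing fits, with its variation across the three runs.

A well-loaded chip can understate affinity when ligand-induced assembly switches on cleavage. In that case, neighbouring subunits cut the bound nucleotide, the fragments wash away, and the software reads their loss as a faster off-rate. Such proteins need progressively sparser surfaces and a non-cleavable analogue. Your HPLC trace shows that the nucleotide survives prolonged contact with concentrated regulator under the assay conditions. Stacking alone cannot produce that error, so you have no reason to commission an analogue or search for a turnover-free density.

Prepare the usual figure, showing reference- and blank-subtracted sensorgrams with the fitted curves and residuals. Tabulate kon, koff and KD = koff/kon. State the coupling chemistry, immobilisation level, buffer, temperature and concentration range, and compare the fitted Rmax with the value expected from the masses. Mention the flow-rate result, since it argues against mass transport limitation, and point readers to the HPLC trace as evidence that the ligand stays intact.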